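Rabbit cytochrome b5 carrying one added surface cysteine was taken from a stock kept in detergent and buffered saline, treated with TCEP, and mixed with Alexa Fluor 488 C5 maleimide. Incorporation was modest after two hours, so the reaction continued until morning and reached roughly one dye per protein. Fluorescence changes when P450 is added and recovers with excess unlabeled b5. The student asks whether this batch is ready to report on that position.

Two reactions produce the measured incorporation. Free thiols react quickly with maleimide and then run out, whereas amines react slowly and keep accumulating dye. At early stages of the slow reaction,

dyes per protein ≈ free thiol fraction + k × [dye] × time,

where k sums the amine rate constants. A low value at two hours thus suggests unavailable cysteine, and the overnight gain suggests amine labeling. Competition shows only that the probe binds, so the batch is not yet validated.

The first term can be small despite TCEP, because stored b5 can form a disulfide dimer that resists it. This varies by variant and is unexplained. Run untreated, TCEP-treated and DTT-treated stock on a nonreducing gel, using 10 mM DTT for 30 minutes at room temperature. Adjust until essentially only monomer remains.

Reduce a fresh batch accordingly, desalt thoroughly, and label at once with fivefold dye for two hours at room temperature and pH 7.4. Remove free dye, then map tryptic peptides by tandem mass spectrometry. Search +698.099 and +716.110 Da on cysteine, lysine and the amino terminus. Only cysteine should be modified.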